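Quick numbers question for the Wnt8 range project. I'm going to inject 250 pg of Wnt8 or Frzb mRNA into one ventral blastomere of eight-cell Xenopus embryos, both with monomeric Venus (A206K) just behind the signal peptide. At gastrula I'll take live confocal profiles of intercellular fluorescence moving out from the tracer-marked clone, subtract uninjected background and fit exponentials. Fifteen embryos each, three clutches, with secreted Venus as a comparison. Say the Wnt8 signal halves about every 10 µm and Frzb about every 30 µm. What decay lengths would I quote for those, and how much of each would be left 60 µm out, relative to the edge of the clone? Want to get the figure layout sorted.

If these profiles proved misleading despite clean controls, I would look first at the fusions, since secreted Venus cannot show whether tagged Wnt8 or Frzb still works. To change the ranges, though, the tag would have to substantially alter secretion or extracellular binding, and reduced signalling alone need not do that. Both proteins can tolerate tagging, and A206K suppresses Venus dimerisation, so I doubt the tag would create a threefold difference. Axis duplication by tagged Wnt8, and its inhibition by tagged Frzb, would support any functional claim.

I would also consider background subtraction, since an error of 1–2% of the edge signal would rival the Wnt8 signal at 60 µm. That makes the tail uncertain, but barely affects a fit anchored by the first 30 µm.

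The decay length is the halving distance divided by ln 2, so I would quote about 14 µm for Wnt8 and 43 µm for Frzb. At 60 µm, Wnt8 has halved six times, leaving 1/64, or about 1.6%, while Frzb has halved twice, leaving 25%, a sixteenfold difference. I would plot edge-normalised profiles out to about 100 µm, with a semilog panel showing the background floor.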